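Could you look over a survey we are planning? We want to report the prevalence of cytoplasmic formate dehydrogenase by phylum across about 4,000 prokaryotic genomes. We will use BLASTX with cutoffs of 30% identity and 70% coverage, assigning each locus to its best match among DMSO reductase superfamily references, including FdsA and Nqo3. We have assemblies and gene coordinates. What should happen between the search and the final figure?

Overall similarity cannot guarantee that a protein has the residue that binds its metal. In searches like yours, apparent Nqo3/NuoG subunits without this ligand can be counted as formate dehydrogenase despite an Nqo3 reference. The evidence is too thin to supply an error rate, so I suggest this inexpensive routine, whose effect on accuracy remains unmeasured.

First, translate hits from the assemblies to avoid annotations that cut selenoproteins short.

Second, and most important, align every hit with references, regardless of score. Separate out those incomplete between the N-terminal iron-sulfur cluster and the ligand position. For the other formate dehydrogenase hits, count cysteine or selenocysteine at that position, treating in-frame UGA as candidate selenocysteine. Judge any other family by its own ligand.

Third, let the tally guide you. When nearly all qualify, plot those and omit the rest. When many don't, use your coordinates to examine a few dozen loci. Adjacent formate dehydrogenase partners or selenocysteine machinery warrant rechecking translation and alignment before exclusion. Where nuo genes are adjacent, exclude the hits, try more varied NuoG references first, and recalculate before drawing the figure.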